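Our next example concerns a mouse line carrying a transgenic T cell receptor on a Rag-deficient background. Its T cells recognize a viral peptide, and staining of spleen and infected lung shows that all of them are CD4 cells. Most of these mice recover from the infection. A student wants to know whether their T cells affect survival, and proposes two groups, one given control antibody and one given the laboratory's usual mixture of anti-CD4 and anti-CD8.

Should we ask her for more groups? Recall when they are needed. In an animal with both subsets, removing one leaves the other to act alone, and that can be more dangerous than removing both. A screen using only the mixture may then miss real effects. Laboratories see different patterns, and the reversal rests on one immunodeficient model, so in such animals you would check by including each single depletion from the outset.

Now look at her staining. There are no CD8 T cells to leave behind. As far as T cells go, anti-CD4 alone would duplicate the mixture, and anti-CD8 alone would duplicate the control. Extra groups would spend mice on the same comparison twice.

So she should go ahead. She randomizes to two adequately sized groups, verifies depletion in the lung, and maintains it through recovery. She compares survival by log-rank at 0.05 and reports a confidence interval for the difference. She also follows weight and late virus, since a living mouse may still be infected. Her answer applies to this line.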